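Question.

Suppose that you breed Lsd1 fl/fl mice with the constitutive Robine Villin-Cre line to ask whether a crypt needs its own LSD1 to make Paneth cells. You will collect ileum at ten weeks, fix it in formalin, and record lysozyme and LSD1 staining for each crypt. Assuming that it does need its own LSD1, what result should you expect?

Model answer. The design relies on a tool that may reach only part of its target, and missed cells dilute comparisons between groups presumed uniform. An activation reporter does this in newly injured mouse hearts, where it overlooks most activated fibroblasts, probably because it trails the protein.

This driver can likewise spare 10-40% of the epithelium. Those patches probably keep mice healthy, whereas complete deletion with JAX 021504 can produce diarrhea and poor growth. Not all labs agree, so the extent of deletion should be read from the LSD1 stain.

Masking matters when both kinds of crypt feed one measurement. Here each is classified and scored separately, so escapers serve as internal controls. Keep the driver, and expect Paneth cells in LSD1-positive crypts and few or none in negative ones, however well the mouse looks.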